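A structural biologist who sees a protein elute at the size of four subunits, just as its crystal structure predicts, will naturally assume four. My reading says that six can elute there too, because shape and dissociation affect the column. Repeating the run would only repeat the agreement. Things that share a position need a different measurement to distinguish them.

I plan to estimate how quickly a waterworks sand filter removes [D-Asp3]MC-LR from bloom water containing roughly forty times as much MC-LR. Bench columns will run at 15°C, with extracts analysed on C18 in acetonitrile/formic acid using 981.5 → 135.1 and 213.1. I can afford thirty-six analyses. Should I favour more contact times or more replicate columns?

Either design assumes that one peak means one substance, and replication cannot expose a contribution that recurs in every run. My retention time is like that elution position, with [D-Asp3]MC-LR as the expected occupant. The other occupants would be dmAdda isomers, lacking an Adda backbone methyl, which can accompany MC-LR at poorly known levels. They would raise my concentrations and, if they happened to be removed more slowly, make my target look too persistent.

Remeasuring intact mass helps with the protein but cannot distinguish isomers. Mine can coelute and share both generic fragments, leaving retention and ion ratio acceptable, so I need ions that locate the absent methyl. I will run three columns at twelve contact times only after confirming that the weaker selective ions can be quantified late in the curve. For every sample, I will quantify on 981.5 → 539.3, qualify on 375.2, and follow the 14 Da counterparts, 553.3 and 361.2.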